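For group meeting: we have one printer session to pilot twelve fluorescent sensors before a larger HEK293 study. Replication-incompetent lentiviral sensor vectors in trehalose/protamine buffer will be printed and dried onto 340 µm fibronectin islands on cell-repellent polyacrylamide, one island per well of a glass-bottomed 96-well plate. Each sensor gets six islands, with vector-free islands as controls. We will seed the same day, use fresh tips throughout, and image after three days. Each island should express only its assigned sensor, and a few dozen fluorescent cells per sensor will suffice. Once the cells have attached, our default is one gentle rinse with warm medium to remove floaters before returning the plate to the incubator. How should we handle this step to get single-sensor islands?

Fluorescence on an island shows that its cells have expressed a vector, but does not necessarily show where that vector came from. The rinse therefore matters for sensor identity only if a different vector, or a cell carrying one, can reach the island.

Trehalose dissolves when medium is added, so some printed virus is likely to escape. Unattached cells could also pick up virus and settle later. On an array sharing one bath, both routes could mix sensors. Here, each island has its own well, so released virus and floating cells can carry only that well's sensor. Rinsing earlier or harder cannot improve on that separation.

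Transfer between wells would require liquid carryover. Fresh tips remove the pipetting route, and a gentle rinse should not splash over the well walls. The vectors cannot replicate, so three days of culture will not generate a spreading infection. Vector-free islands will also show whether autofluorescence or stray transduction is imitating a signal.

The opposite risk is that a correctly assigned island gives too few fluorescent cells. A 340 µm circle covers about 0.09 mm², enough for roughly 100 to 200 HEK293 cells at confluence. Six islands could therefore hold 600 to 1,200 cells, and around 5% transduction would supply a few dozen. Infectivity after drying is unmeasured, but that is something the pilot will reveal, and extra washing would not restore it. HEK293 cells detach easily, so repeated rinses would put the yield at risk, while omitting the rinse would leave floaters that could clump over the islands and obscure imaging.

The default step is therefore appropriate. Once the cells have attached, rinse once gently with warm medium, using fresh tips as planned, and return the plate to the incubator.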